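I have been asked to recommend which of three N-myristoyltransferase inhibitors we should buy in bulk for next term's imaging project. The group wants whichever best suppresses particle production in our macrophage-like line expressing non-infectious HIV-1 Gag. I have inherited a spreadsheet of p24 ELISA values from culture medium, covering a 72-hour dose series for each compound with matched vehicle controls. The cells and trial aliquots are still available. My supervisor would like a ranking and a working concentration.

My ranking needs a measure of particles, and this spreadsheet gives only total supernatant p24. With myristoylation inhibited, Gag that fails to assemble can apparently leave cells as soluble antigen. The total can roughly triple even when particles become undetectable. If I choose the lowest ELISA value, I could buy the weakest compound. I cannot simply reverse the ranking either, because the increase is known from one engineered line, and toxicity also releases Gag.

I will repeat the dose series, keeping only concentrations that reduce clickable myristate incorporation without reducing viability. I need closely spaced doses because a twofold step can cross into toxicity.

At harvest, I will clear each medium at 3,000 g for 10 minutes and retain an aliquot for ELISA. The rest goes through 20% sucrose at roughly 120,000 g for one hour at 4°C. I will blot equal proportions of the pellets, plus cell lysates, and divide total, pelleted and cellular Gag by their matched vehicle values.

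The pellet ratio decides the purchase. I want the compound that suppresses it most while viability and cellular Gag stay steady, and I will recommend the lowest dose that achieves this. A rising ELISA value alongside that pattern would suggest soluble release and would not count against the compound.

Before trusting a blank lane, I will spike treated medium with vehicle medium and check that the band returns. Adding 1% NP-40 before a parallel spin will test whether pelleting depends on membranes. For the leading compound, I will use proteasome inhibition to test for degradation and look for loss of Gag clusters that colocalize with CD81. Assaying above the cushion will check the soluble Gag explanation directly.

My recommendation will apply to this line only. Primary macrophages may hold less Gag after treatment, so their supernatant p24 need not rise.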